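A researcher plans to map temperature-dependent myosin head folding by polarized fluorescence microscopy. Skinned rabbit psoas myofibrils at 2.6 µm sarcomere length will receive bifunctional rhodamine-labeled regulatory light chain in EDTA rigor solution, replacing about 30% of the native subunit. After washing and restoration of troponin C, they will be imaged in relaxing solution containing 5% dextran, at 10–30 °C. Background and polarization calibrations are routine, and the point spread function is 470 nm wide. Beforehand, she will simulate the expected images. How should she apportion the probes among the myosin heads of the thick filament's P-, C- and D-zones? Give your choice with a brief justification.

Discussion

The simplest model gives every head a 30% chance of carrying a probe, which requires exchange to be equally efficient along the filament. Diffusion should not violate that condition, because a myofibril is only about a micrometre across and the light chain is small. Myosin-binding protein C could influence exchange locally, but it is far outnumbered by heads and offers little basis for a separate weight. Dextran and the imaging temperature affect folding after incorporation, so they should not relocate probes.

The state of the heads during exchange matters more. In rigor, heads within reach of actin bind it, while the others stay detached. A half-sarcomere here measures 1.3 µm and rabbit psoas thin filaments are about 1.1 µm long, placing their tips roughly 0.2 µm from the M-line. The P-zone extends from about 0.08 to 0.2 µm, the C-zone onward to about 0.5 µm, and the D-zone to 0.8 µm. Thus nearly all P-zone heads are detached during labeling, whereas C- and D-zone heads are attached.

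Binding both heads to actin strains their necks and may loosen contacts between the light chains, plausibly favoring exchange in the overlap region. With only 30% replaced, a rate difference can survive as an occupancy difference. The 470 nm point spread function would blur a poorly labeled P-zone into the bare zone, so a uniform model could attribute signal from C-zone probes to P-zone folding without looking obviously wrong.

She should assign equal labeling per head to the C- and D-zones and give the P-zone its own weight, simulated from zero upward with the overall mean held at 30%. An unlabeled P-zone would put the other zones near 36%. Unequal labeling is a substantial risk, though its direction is less certain than the geometry. She should therefore fix that weight from the polarization-independent intensity profile before fitting any zonal orientations.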